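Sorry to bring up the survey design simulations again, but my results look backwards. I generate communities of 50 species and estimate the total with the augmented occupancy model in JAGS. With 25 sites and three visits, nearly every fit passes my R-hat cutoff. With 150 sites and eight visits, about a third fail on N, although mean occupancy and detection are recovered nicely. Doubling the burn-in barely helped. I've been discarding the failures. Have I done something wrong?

Your model is probably fine, but put the failures back, because discarding them biases the comparison. With 150 sites and eight visits you find nearly every species, which is when the inclusion indicators (w) can mix very slowly, at least with a Beta(0.001, 1) inclusion prior. N barely varies, and its R-hat can be huge or undefined even in long runs. Sparser designs tend to mix better but give wider, often inflated estimates.

Tabulate N by chain in several failures, varying the initial w, since chains stuck at the observed count can look precise. If all chains still sit mostly on the same value, judge convergence on the community means and standard deviations, and require mean N to agree within about half a species.

If chains stick at different values, try z ~ dbern(psi) and y ~ dbern(w * z * p), which may let w switch more easily, or failing that, sum z out of the likelihood.

Then compare designs on bias, interval width and coverage across all replicates, reporting how often N stuck.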